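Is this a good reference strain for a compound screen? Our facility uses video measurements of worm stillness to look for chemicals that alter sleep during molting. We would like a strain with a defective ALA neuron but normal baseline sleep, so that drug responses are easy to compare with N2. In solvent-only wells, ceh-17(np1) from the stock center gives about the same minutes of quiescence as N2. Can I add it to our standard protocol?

Matching totals can arise when one mutation reduces sleep and something else in the strain offsets it. That happens in this stock, which carries fln-2(ot611) and shows a lethargus quiescence deficit once outcrossed. Whether fln-2 itself is responsible is unsettled, and you would need to reintroduce it alone to find out. A drug response unique to this strain could therefore reflect its background.

Before adopting it, sequence the ot611 site in the stock, your N2 and any males used for mating. Backcross to confirmed wild type and recover np1 homozygotes without ot611. Run these beside the purchased strain and N2 in solvent, and use the cleaned line's own baseline when judging compounds.

Also pair every sleep bout with the motion bout preceding it. Fit sleep duration against motion duration, strain and their interaction, grouping bouts by worm. N2 rests longer after longer activity, whereas both versions of the mutant are impaired at this. Neither should be described in your protocol as a normal sleeper.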